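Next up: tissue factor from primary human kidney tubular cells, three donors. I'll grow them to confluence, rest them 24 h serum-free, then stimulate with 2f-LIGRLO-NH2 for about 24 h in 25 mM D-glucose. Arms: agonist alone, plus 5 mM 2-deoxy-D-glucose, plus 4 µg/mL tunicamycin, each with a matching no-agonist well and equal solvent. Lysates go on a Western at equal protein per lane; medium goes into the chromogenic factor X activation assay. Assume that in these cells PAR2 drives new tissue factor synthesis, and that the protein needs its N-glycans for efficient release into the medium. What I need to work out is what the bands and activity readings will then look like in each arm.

Your 2-deoxyglucose competes with a fivefold excess of glucose, so it could underperform. However, it also disrupts glycan assembly as a mannose analogue, which doesn't require shutting down glycolysis, so I would expect a partial effect. Both inhibitors also cause ER stress over 24 h, which can dampen translation or injure cells and release tissue factor-bearing debris. That would need to be extensive to reverse the pattern, and the matching no-agonist wells should reveal it.

Without agonist, expect a faint mature band at roughly 45 to 50 kDa and low medium activity, with faint lower bands possible in the inhibitor wells. Agonist alone should give a much stronger, broad mature band and the highest factor Xa generation. With 2-deoxyglucose, expect less mature protein, a ladder or smear of underglycosylated forms below it, and reduced medium activity. With tunicamycin, newly made protein should run mainly as a sharper unglycosylated band at roughly 30 to 37 kDa, perhaps with a trace of older mature protein, and medium activity should fall to near baseline.

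The shifted bands may remain prominent because the protein is retained, or weaken through degradation and slower synthesis, so lysate intensity need not track medium activity.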